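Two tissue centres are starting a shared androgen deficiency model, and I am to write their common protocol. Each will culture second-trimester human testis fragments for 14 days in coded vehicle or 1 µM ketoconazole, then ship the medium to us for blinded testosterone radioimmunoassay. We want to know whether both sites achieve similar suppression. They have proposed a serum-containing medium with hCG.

Each reading will reflect how hard the Leydig cells were driven as well as how far their enzymes were blocked. With hCG everywhere, both sites could miss the inhibition, and blinding would not help. I will specify medium without added gonadotropin, since basal output suffices at this age, and confine hCG to its own 1 IU/mL response check. Sites will pool each fragment's alternate-day collections over the fortnight for comparison with same-fetus controls. Masking is not a universal finding, so each centre should first measure the drug's effect with hCG present and absent.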